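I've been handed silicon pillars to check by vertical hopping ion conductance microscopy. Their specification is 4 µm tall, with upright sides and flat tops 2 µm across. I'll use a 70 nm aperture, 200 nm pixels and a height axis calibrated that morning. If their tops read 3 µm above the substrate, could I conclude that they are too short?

A scale error would be most people's first thought, but the fresh calibration covers that.

The walls do lie along the probe's path, and such surfaces can escape a detector that waits for a threshold. Sharp needles can lose their entire height this way, probably because neither side nor apex blocks enough current.

For that to happen, there must be no broad top to stop the pipette. Mine span ten pixels and nearly thirty apertures, so they will register just as the floor does.

I can trust the vertical scan. I'll subtract the open substrate level from the middle of each plateau, and a 3 µm result will mean that the pillars are 1 µm short.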